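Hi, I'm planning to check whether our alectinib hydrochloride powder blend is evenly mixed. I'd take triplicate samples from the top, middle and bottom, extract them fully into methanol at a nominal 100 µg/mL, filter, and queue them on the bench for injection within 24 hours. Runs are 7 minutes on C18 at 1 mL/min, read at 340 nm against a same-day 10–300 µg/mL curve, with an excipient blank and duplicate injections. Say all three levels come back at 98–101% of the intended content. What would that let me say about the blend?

I picture myself as an alectinib molecule, leaving a dry crystal for methanol. At 100 µg/mL I am comfortably below my solubility limit, so I stay dissolved through the filter, which has little hold on me in this solvent.

Then I wait for up to a day. Could I break down? I have no ester to exchange, and my nitrile, ketone and fused rings need much harsher treatment than room-temperature methanol. Room light should do little, and amber vials would cover that. To hide a real excess, I would have to lose several percent, and to hide uneven mixing, that loss would have to fall mainly on the richer samples. Neither is likely. Evaporation could concentrate me, but hardly in a capped vial. I reach the detector intact, within the calibrated range.

Stepping back, I would read 98–101% as showing that the blend is on target and evenly mixed across the top, middle and bottom, at the sample size tested. I would report the nine individual results and their relative standard deviation, since level averages can hide scatter. If those results are also tight and each sample is about one to three doses, they support dose-scale blend uniformity at those locations, with finished capsules tested separately.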